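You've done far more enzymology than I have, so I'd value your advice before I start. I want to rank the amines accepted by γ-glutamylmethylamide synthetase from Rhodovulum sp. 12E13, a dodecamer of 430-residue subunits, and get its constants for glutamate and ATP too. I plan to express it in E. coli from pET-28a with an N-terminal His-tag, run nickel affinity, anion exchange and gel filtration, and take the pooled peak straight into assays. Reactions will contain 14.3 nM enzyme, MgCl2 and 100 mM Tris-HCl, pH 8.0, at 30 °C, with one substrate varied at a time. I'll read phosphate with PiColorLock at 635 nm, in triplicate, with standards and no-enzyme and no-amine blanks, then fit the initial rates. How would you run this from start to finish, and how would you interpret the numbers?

I notice the His-tag stays on, and this family builds its active sites between subunits, so could it interfere? It would have to disrupt assembly or reach those sites, which a flexible N-terminal extension seldom does, and gel filtration will show you the assembly. I'd leave it on.

Pool the dodecamer peak, roughly 600 kDa, keeping all buffers phosphate-free. Establish a time window where phosphate rises linearly, stays within your standards and represents under 10% conversion. Use fresh ATP, keep magnesium a few millimolar above it, and add the kit's stabilizer. Adjust the amine stocks to pH 8.0.

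Then vary each substrate over about eight concentrations, from 0.2 to 5 times Km, with the other two near saturation. Your no-enzyme blank measures ATP background, and the no-amine blank includes that plus any amine-independent turnover, so avoid subtracting twice. Fit Michaelis–Menten curves, adding substrate inhibition if rates fall. Divide Vmax by subunit concentration for kcat, rank the amines by kcat/Km, and report all constants as apparent values at your fixed cosubstrate concentrations.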